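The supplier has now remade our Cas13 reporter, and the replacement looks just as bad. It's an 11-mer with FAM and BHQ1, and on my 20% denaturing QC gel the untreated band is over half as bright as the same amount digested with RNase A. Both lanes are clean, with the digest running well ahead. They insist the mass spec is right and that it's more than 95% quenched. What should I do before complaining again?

Test it in solution first, because the supplier may well be right. BHQ1 can lose most of its quenching during denaturing PAGE, probably because it is chemically modified during the run, so even a short, well-quenched reporter can look as bright as yours. Your gel shows a clean, cleavable reporter, but it can't test their quenching claim.

1. Read 100 nM reporter in your Cas13 buffer, with and without RNase A, alongside a buffer blank. Incubate at 37 °C until the digest plateaus, keeping the RNase away from your Cas13 bench.
2. Subtract the blank and compare. A 20-fold increase means 95% quenching, so go ahead and use it.
3. Check your gel scan for saturation, which would also shrink the difference.
4. If the increase in solution is only a few-fold, repeat with a fresh aliquot without DTT, which can damage BHQ1. If that fails too, send the supplier your readings and request their HPLC trace and test conditions.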